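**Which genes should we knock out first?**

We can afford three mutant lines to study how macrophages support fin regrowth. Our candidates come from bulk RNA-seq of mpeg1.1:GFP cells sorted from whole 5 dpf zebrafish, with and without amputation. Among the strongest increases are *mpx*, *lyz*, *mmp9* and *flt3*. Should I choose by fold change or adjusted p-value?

**Best answer:** First establish which cells express those genes. Neutrophils, metaphocytes, dendritic-like cells and NK-like cells make *mpeg1.1* even at this age, so they survive GFP and autofluorescence gating. Your *mpx* and *lyz* increases could reflect extra neutrophils, and *flt3* suggests dendritic-like cells. Either ranking could waste a line.

Inspect *epcam*, *cldnh* and *eomesa* for the other populations. Then run single-cell sequencing on both conditions, identify macrophages by several markers including *mfap4*, and sum their counts per biological replicate. Choose your knockouts among genes that still rise within macrophages.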